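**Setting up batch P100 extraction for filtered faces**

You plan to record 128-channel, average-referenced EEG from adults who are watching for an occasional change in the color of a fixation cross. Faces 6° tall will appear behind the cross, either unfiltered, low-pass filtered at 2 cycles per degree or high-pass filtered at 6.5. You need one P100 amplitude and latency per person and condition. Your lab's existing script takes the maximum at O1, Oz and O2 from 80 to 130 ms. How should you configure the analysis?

**What can go wrong:** High-pass faces like these can produce a negative peak at all three of the script's electrodes during the P100 window. The script will run normally, but its maximum may be an edge value or a ripple that is not a P100.

**Possible causes:** Fine detail may evoke an overlapping early negativity. Alternatively, a weak P100 may leave a dip that appears negative against the average reference. The procedure is the same in either case.

**Procedure:**

1. Make PO7 and PO8, or their equivalents on your cap, the planned sites for every condition. This is the most important change. Deleting Oz alone leaves two sites that can also reverse.
2. Before running the batch, plot each condition separately at Oz, O1, O2, PO7 and PO8, continuing through the N170. Do not rely on the overall average, in which two positive conditions can swamp a negative one.
3. Verify that each condition has a clear positive peak before the N170 at the measurement sites.
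4. Accept that peak whether it is early or late, large or small. Results are mixed across labs, including how the high-pass P100 ranks in latency and amplitude, so establish the pattern from your own plots.
5. Replace the inherited window with a common one that includes all the peaks. Try 60 to 140 ms first, and extend it later if needed.
6. Extract the values and look for latencies at the limits. If peaks reach a limit, enlarge the window for every condition and rerun.

**Choosing what to report:** The occipital sites remain usable if all conditions have clear positive peaks there. If a condition lacks a positive peak even at PO7 and PO8, do not label its maximum a P100. If high-pass faces are negative occipitally and positive laterally, report all three conditions from PO7 and PO8, and keep occipital channels out of the cluster.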